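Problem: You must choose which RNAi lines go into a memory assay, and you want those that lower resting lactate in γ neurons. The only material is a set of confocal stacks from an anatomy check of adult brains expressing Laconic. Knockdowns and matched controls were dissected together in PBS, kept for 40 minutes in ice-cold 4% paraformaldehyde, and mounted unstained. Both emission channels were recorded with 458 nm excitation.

A hasty shortlist would ignore these stacks because the brains were fixed, losing usable evidence. Relative resting differences survive this treatment. Unmix the background, calculate γ-lobe YFP/CFP for each brain, and advance lines with ratios reliably above their controls, since higher means less lactate. Ldh knockdown should behave this way. Evidence for the approach is limited, so before rejecting unchanged lines, confirm that fresh brains bathed in 40 mM lactate and processed identically give lower ratios than PBS controls. Select by direction, without converting ratios to concentrations.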